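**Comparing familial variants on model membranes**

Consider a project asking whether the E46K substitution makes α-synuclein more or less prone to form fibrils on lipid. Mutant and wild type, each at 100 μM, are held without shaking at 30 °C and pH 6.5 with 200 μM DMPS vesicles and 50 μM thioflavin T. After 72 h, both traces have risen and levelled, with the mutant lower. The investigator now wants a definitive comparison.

Record both proteins for no less than 400 h, and make provision for 600 h. The first E46K plateau can be temporary, with further transitions near 140 and 330 h lifting its fluorescence to some 50 times that of wild type or higher. Even a fortnight can underestimate it.

Prepare a foil-sealed nonbinding plate containing 0.01% sodium azide, and take three readings an hour. Leave more than hundredfold detector headroom above the wild-type plateau. Once 400 h have passed, a working stopping rule is that every well has risen and its 12 h medians over the latest 100 h span less than 5% of its total rise. This rule is unvalidated, and the timings may differ between laboratories.

Structural checks are therefore essential, especially as wild-type fibrils can thicken and gain β-sheet at constant fluorescence. Obtain circular dichroism spectra at 0, 200, 400 and 600 h, adding electron microscopy at the last three times. Report each transition separately, reproduce late ones with independently purified protein, and determine yield from what remains soluble.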